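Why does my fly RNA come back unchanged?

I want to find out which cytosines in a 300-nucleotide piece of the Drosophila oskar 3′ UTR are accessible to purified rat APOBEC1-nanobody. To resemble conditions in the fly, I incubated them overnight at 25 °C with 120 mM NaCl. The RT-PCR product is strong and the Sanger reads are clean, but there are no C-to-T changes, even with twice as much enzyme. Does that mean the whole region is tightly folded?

A T peak appears when the enzyme converts C to U in enough molecules to rise above sequencing noise, roughly 5–10%. A flat trace can therefore reflect either protected RNA or an inhibited enzyme, and your conditions favor inhibition. Cooling to 25 °C can abolish visible editing, as can just 75 mM NaCl. Extra protein is unlikely to help, and it brings more storage salt.

Mix 1.2 µM fusion with 0.1 µM RNA in 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor. Aim for about 20 mM NaCl overall, counting each ingredient as its salt concentration × its volume / total volume. Leave this for 16 hours at 37 °C.

Measure sense-strand T/(C+T), particularly at cytosines after A or U. Around 25% is a good yield. Remember that the RNA may fold differently here than in a fly.

These limits rest on one construct and one RNA, and other groups' experience is mixed. Check yours at 20, 50, 75 and 150 mM, with an enzyme-free control.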